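A gently spun tube of blood leaves platelets floating in the plasma, inflating measurements of the lipid sphingosine 1-phosphate. A moderate spin removes most of them. Spin harder and longer, however, and the reading creeps back up, possibly because packed red cells give up their own supply.

The general point is that a step which improves a sample can, taken further, begin to spoil it.

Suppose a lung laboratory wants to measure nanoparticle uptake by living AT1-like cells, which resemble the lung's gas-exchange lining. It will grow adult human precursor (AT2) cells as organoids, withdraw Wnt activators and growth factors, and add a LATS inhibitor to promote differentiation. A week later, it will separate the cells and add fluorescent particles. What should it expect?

Like someone turning the centrifuge to maximum, the laboratory is counting on benefits that keep rising while costs stay flat. Its extra force is the withdrawal. Identity markers will be strong, but the organoids can become dense little bodies that are very difficult to separate unharmed. Why remains unknown. Live cells may be scarce, and uptake may report injury more than identity.

No analogy could reveal the convenient fact that withdrawal is dispensable. A LATS inhibitor added to complete expansion medium for seven days induces the AT1 marker AGER while the organoids keep growing, though any survival advantage has yet to be quantified. The laboratory should use that medium and allow up to thirty minutes of enzyme digestion, inspecting every four. Because the culture will be mixed, it should measure uptake in live AGER-positive cells and describe them as largely transitional.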